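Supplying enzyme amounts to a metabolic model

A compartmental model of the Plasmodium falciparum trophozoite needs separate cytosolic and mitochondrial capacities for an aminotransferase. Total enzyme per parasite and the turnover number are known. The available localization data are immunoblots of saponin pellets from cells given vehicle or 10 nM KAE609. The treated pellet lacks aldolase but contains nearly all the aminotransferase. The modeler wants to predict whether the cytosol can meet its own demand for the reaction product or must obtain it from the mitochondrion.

The prediction depends on the cytosolic fraction, which these blots cannot supply. Although KAE609 sensitizes the parasite membrane to saponin, proteins do not all leave at the same dose. One that departs completely at 1 µM may be partly retained at 100 nM, despite total loss of aldolase. Underdosing therefore assigns cytosolic capacity to the mitochondrion, and the model may demand transport that the cell does not need. No correction based on aldolase repairs this error.

The fraction must be remeasured at 1 µM. Begin with synchronized parasites 30–34 h after invasion, grown at normal sodium, and saponin shown to release aldolase from treated cells only. Give matched portions of roughly ten million infected cells vehicle, 100 nM or 1 µM drug for 2 h. Add saponin straight into each to 0.05%, rinse twice in PBS, and take up the pellets in 2% SDS. Blot equal parasite equivalents for the enzyme, aldolase, the membrane protein EXP2 and a soluble matrix marker. The last two must remain. Residual aldolase should prompt checks of parasite age and detergent before any dose increase.

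Retention and capacity then follow:

R = (enzyme/EXP2 at 1 µM) ÷ (enzyme/EXP2 with vehicle)

Maximum cytosolic rate = (1 − R) × total enzyme × turnover number

When R is close to one, a modest overestimate can erase most of the calculated capacity. If R decreases between the two doses, extend the series to a plateau, treating 1 − R as a lower bound meanwhile. Because 1 µM is a starting point drawn from one enzyme's isoforms, a leaderless aminotransferase should ideally be shown to leave entirely.

Finally, locate the retained pool by imaging tagged enzyme beside a mitochondrial marker in unfixed, extracted cells on poly-lysine, within about 15 minutes. Only then compare cytosolic capacity with demand. A shortfall that survives these checks is a reason to consider supply from elsewhere.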